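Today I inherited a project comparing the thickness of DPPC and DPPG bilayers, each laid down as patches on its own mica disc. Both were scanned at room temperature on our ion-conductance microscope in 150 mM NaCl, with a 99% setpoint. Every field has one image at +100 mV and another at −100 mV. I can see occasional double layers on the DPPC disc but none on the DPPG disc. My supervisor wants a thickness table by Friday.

The customary move would be to average each pair of patch heights, but that leaves the charge error in. The pipette stands furthest from a nearly neutral surface and closer to a charged one of either sign. Zwitterionic DPPC should therefore look too tall against mica, while anionic DPPG could read low at both biases. I could easily report a thickness difference that is mostly charge.

For DPPC, I'll measure the step from the first layer to the second, where identical surfaces give identical standoffs. I'll confirm that this step drops out when I subtract the levelled, aligned scans.

For DPPG, I have no such step, so I'll book the atomic force microscope and image at about 100 pN. I'll include the DPPC disc as a cross-check, because roughly a nanometre of uncertainty could hide a real difference.

The paired scans still earn a separate column. Taking h(−100) − h(+100) in nm and multiplying by 5.8 gives each lipid's approximate charge density relative to mica in mC/m² at our settings. I'll list both raw heights beside it.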